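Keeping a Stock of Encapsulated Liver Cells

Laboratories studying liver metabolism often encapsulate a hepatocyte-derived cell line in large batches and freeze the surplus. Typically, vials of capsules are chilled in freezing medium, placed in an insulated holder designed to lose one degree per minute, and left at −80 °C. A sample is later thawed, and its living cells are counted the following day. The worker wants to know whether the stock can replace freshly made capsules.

The answer starts with a temperature trace. A passive holder has no control system, so its cooling depends on insulation, contents and starting temperature. One model can take about three times as long as another sold for the same purpose.

To obtain the trace, seat a suitable low-temperature probe in a vial of freezing medium and load the holder normally. Run the full procedure, including chilling, about four times, with readings every few minutes. Divide 30 °C by the minutes taken from −10 to −40 °C. The result should be near 1 °C/min, and arrival at −80 °C within an hour is a warning. Slow a fast holder with insulation or thermal mass, remeasure, and then keep the load, starting temperature and shelf position constant.

A next-day count cannot replace this measurement, because injured cells may take several days to die. Compare trial capsules with unfrozen ones at 24 and 96 hours for dead fraction, total cell number and albumin secretion. Healthy recovery means steady viability, resumed growth and accumulating albumin. The best rate varies with cell type, so confirm recovery for each new preparation.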